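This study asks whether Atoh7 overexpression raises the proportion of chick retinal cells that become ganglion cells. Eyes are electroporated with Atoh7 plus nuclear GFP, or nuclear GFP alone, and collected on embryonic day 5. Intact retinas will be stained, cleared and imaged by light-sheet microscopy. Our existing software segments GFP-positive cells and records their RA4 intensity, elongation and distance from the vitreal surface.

Young chick retinal neurons of every class transiently carry the RA4 antigen and neurofilament-M. Amacrine and horizontal precursors also migrate vitreally, so none of the software's three features establishes ganglion identity, even in three dimensions.

**Primary outcome.** Retinas will be stained for Islet1 and Prox1. For each embryo, we will divide the number of GFP-positive, Islet1-positive, Prox1-negative nuclei by all GFP-positive nuclei. Groups will be compared with embryos as replicates.

**Sampling.** We will use stage-matched embryos and a fixed region 200–500 µm from the optic nerve head, scoring all depths after verifying antibody penetration and separation of neighboring nuclei.

**Exclusions.** Because Atoh7 may hasten differentiation, both groups will be co-stained for choline acetyltransferase and positive cells dropped from the numerator. Early cholinergic amacrine cells would otherwise satisfy our rule.

**Validation.** Companion retinas from each group will be checked for absence of Islet1 overlap with AP2α.

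**Interpretation.** RA4 results will describe a mixed population of differentiating neurons. Ganglion proportions will be presented as estimates, since lineage tracing has not confirmed this marker combination.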